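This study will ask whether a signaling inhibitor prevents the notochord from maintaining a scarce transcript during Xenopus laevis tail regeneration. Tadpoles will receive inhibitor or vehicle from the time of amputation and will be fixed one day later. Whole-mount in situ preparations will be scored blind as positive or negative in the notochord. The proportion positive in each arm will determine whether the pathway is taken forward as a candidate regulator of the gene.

A notochord that has healed for a day can stain faintly under conditions that work on a fresh cut, so a negative score need not mean that the transcript is absent. The evidence is qualitative and comes from two weakly expressed genes. Missed signal in the vehicle arm could conceal an inhibitor effect. If resealing is responsible, as seems likely, a drug that altered healing could also create an apparent effect. Detection will therefore be settled before the arms are compared.

One-day tails from each arm will be fixed, after which half will have their tips cut off. Every group will be divided between antisense and sense probes and processed together by the ordinary protocol. Tails fixed immediately after amputation will confirm that the run worked.

Within each arm, staining also seen with sense probe will be classed as background. If recut and unopened tails both stain specifically, the protocol will be retained. If only recut tails do so in either arm, access will be judged limiting, and all study samples will be opened after fixation. If both are faint, longer development will be tried before low expression is accepted as a possible explanation.

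Further tuning, if required, will use healed tails. The starting combination will be 15 minutes of proteinase K at a conventional 10 µg/mL at room temperature, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole, although not every step may be necessary. Final conditions will apply equally to both arms and their sense controls.

We will then estimate the difference in the proportion of specifically stained notochords, with a confidence interval that accounts for clutch. If vehicle tails remain blank, the assay will be declared uninformative. If the arms cease to differ once opened, the pathway will not advance on this evidence. If vehicle tails stain and inhibitor tails stain less often even when recut, it will be taken forward.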